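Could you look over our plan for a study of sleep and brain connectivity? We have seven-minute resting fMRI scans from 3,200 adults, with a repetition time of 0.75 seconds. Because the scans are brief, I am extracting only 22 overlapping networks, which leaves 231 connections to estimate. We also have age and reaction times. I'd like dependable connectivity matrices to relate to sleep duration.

What catches my eye is the choice of 22 networks for so large a cohort. Each will combine subcomponents with different dynamics, probably generating false connections. Even with seven minutes, I'd expect stochastic PROFUMO at 100–150 modes to give sparser, considerably more consistent matrices, because it adds overlapping subcomponents without losing your broad networks.

Run 25, 100 and 150 modes on data smoothed evenly to about 5 mm FWHM, without subject-level SVD reduction. Before interpreting anything, count the usable group and subject modes. Classic PROFUMO can collapse to around 40, and upgrading doesn't guarantee a cure. Subject-to-group map correlations below 0.1 suggest noise, while those above 0.99 suggest reversion to the prior.

Match maps one to one across fits to locate your broad networks, but retain the extra modes and their edges. Calculate Tikhonov partial correlations, starting at 0.01, apply atanh and correlate upper triangles between participants.

Pick the fit by cross-validated prediction of reaction time, provided it stays outside your sleep analysis. Consistency alone could partly reflect shrinkage toward the group.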